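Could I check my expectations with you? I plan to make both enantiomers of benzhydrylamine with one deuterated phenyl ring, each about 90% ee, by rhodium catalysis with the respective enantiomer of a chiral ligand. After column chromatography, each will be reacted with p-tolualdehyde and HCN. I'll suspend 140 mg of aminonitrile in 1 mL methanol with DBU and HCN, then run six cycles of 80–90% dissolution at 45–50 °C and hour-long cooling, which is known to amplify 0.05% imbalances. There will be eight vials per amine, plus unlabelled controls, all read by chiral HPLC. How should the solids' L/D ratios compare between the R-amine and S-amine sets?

I'd expect mirror-image results, with one set giving mostly L-rich solids and the other mostly D-rich solids at similar high excess, provided the bias beats random nucleation. I can't predict which amine gives which hand.

The two preparations are mirror images, so whatever preference one has, the other should reverse. DBU and HCN let the dissolved aminonitrile interconvert, and each cycle regrows material on the surviving crystals, magnifying a small lead. That means the final excess tells you little about the size of the original bias. Eight of eight in one direction and eight of eight in the other would be far beyond chance.

What I'd wonder about is ligand carryover, since the ligand switches hand along with the amine. Could enough survive a column? If you used roughly 3 mol% and removed 99%, you'd still have 0.03 mol%. That isn't directly an enantiomeric imbalance, but trace chiral additives can selectively slow crystal growth, and here they compete only with a tiny H/D difference. So I can't dismiss it, although it would predict the same reversal.

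To tell the causes apart, make your unlabelled controls through the same rhodium route with each ligand enantiomer and the same purification. Ordinary unlabelled amine won't test this. If those controls fall randomly to L or D while the labelled sets stay opposed, you can credit the isotope. If they follow the ligand, the reversal doesn't establish an isotope effect.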